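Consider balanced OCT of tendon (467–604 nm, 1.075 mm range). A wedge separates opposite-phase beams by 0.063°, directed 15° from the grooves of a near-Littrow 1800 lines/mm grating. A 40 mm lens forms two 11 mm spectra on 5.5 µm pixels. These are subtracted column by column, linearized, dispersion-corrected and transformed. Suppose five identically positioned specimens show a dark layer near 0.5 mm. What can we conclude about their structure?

The first thing I would check is whether the same column sees the same wavelength in both spectra. Your wedge displaces them by 40 mm × tan 0.063°, about 44 µm or eight pixels. If that lay entirely along the grooves, it would simply separate the rows. At 15°, however, about 11 µm falls along the dispersion direction, and near Littrow the grating barely changes its size. The spectra are therefore misregistered by about two of their 2,000 pixels.

That is small spectrally, but large compared with a fringe. At the 1.075 mm range limit, a fringe spans two pixels, and at half that depth it spans four. A two-pixel shift there adds half a cycle, bringing your opposite-phase fringes into phase, so subtraction cancels the signal. The response goes approximately as |cos(πz/1.04 mm)|, with a minimum near 0.52 mm and recovery beyond it. Linearization and dispersion correction cannot restore what has already been subtracted.

Could the broad bandwidth wash this out? The cancellation depth varies with wavelength squared, from roughly 0.4 mm at the blue end to 0.65 mm at the red. Near 0.5 mm, though, the whole band is strongly suppressed, so I would expect a broad dark band with degraded axial resolution. Tendon birefringence can also produce bands, but these usually repeat with depth, and the offset already predicts your position.

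You cannot infer a structural layer, because this is most likely a subtraction artifact, which five identically positioned specimens would all reproduce. Reconstruct each spectrum separately, or move the reference mirror by about 0.15 mm: the artifact will stay at the same image depth while anatomy moves. Then calibrate each spectrum onto a common wavenumber grid before subtracting, or align the wedge displacement with the grooves, and confirm with a mirror depth scan that the dip has gone.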